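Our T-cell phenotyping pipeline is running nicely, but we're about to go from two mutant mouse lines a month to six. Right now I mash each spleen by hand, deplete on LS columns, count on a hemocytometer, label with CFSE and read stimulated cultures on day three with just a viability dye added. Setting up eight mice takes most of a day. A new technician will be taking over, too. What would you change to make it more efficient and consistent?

I'd switch to column-free negative selection with a multi-tube magnet and process only as much spleen as you need. Eight samples can then be enriched together in about half an hour, and 20 million splenocytes usually yield a few million T cells.

- Use an automated fluorescence counter, or counting beads on your cytometer, to reduce operator variation.
- Use a gentleMACS if you can borrow one. Otherwise, keep mashing, since columns and counting are the better places to spend money.
- Label at a fixed density and time with single-use dye aliquots. CellTrace Violet at 5 µM for 20 minutes at 37°C is generally gentler, though CFSE is fine if your peaks are clean.
- Add CD4, CD8 and NK1.1 antibodies to the readout (NKp46 and CD122 replace NK1.1 in BALB/c), and check purity on day zero with CD3 and CD44 included. With viability alone, a mutant with a different cell mix can look like a proliferation phenotype. For example, immature NK cells can escape CD49b-based depletion and divide in these cultures. Plate by CD3-positive count and read division within NK1.1-negative CD4 and CD8 cells.
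- Standardize the plate map, reagent lots and gating template, and use a plate loader if available.

Run matched controls and unstimulated wells in every batch, staggering one or two lines a week. Monday or Tuesday setups keep readouts off weekends.

Before handing over, split a few spleens to compare old and new methods, then have the technician run the new one alongside you. Agree on pass criteria, such as 90% purity and viability.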